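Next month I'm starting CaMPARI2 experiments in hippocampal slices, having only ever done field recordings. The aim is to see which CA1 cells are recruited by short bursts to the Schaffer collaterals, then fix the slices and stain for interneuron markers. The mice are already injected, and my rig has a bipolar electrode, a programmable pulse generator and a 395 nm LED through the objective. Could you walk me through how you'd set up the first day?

Use day one to find a light dose that separates stimulated slices from controls.

1. Recover slices for an hour in dim light, check green expression and measure LED power under the objective.
2. Set stimulation to evoke a small population spike, since somatic conversion mainly reflects firing.
3. Give five pulses at 100 Hz every 30 seconds, each burst followed immediately by one second of light, starting near 100 mW/cm².
4. Image both colors after 10, 20 and 40 bursts. Compare with light-only and strongly stimulated slices, keeping the dose with the best red-to-green separation. If separation is poor, try shorter flashes starting 500 to 750 ms after each burst, since convertibility can lag firing. This may not hold in your slices, so compare with identical flashes given immediately.
5. Fix in 4% paraformaldehyde for one to two hours. Fixation weakens the signal, so keep live images and consider the anti-CaMPARI-red antibody. Stain interneurons in far-red, and score below the damaged surface.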